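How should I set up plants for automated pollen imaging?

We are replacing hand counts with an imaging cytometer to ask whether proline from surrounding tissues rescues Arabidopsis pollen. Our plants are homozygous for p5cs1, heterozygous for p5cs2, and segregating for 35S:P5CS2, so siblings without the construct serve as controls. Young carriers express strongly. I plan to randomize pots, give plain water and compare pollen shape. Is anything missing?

Best answer: Add a salt treatment. Expression of 35S-driven P5CS can fade around flowering, apparently through silencing, leaving carriers with no more proline than their siblings. Your cytometer would then report no rescue when no extra proline was supplied. Discarding those lines could leave you with none.

Water with 100 mM NaCl (5.84 g per liter) twice weekly from the onset of flowering until you finish, however good the rosettes looked. Grow carriers, noncarriers and wild type with and without salt. Salted noncarriers are the key comparison because salt also alters native proline metabolism.

The evidence comes from one group, so assay free proline in at least three inflorescence samples per genotype and treatment. A negative result only counts if salted carriers clearly exceed salted noncarriers and approach unstressed wild type.

Image pollen formed during treatment, lowering the dose if wild-type grains suffer. Check promoter location with a GUS reporter. Cross onto wild-type pistils too, since full rescue means 50% mutant allele transmission. Include a pollen-specific positive control, and test a tapetum driver before generalizing about surrounding tissues.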